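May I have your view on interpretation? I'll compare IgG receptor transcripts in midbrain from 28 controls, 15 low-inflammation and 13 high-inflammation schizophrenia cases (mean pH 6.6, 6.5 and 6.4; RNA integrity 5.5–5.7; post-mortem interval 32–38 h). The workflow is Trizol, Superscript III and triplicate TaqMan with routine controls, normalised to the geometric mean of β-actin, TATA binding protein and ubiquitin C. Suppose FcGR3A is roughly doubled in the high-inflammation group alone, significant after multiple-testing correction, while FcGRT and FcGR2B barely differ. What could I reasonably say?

TaqMan measures how much of a short stretch of each transcript survives to be copied into cDNA, and you then express that relative to three reference genes from the same sample. Short amplicons tolerate partly fragmented RNA quite well, and losses shared by target and references largely cancel. RNA integrity around 5.5 is modest, but workable for this assay.

I do pause at the high-inflammation group having the lowest pH, since acidic post-mortem brain often has poorer RNA and somewhat altered expression. Could that make a twofold difference? FcGR3A would have to shift by a whole PCR cycle against the references, over a gap of only 0.2 pH units. Yet RNA integrity is practically the same across the groups, and the post-mortem intervals differ by no more than six hours, so there is little differential decay to work with. If the references had simply fallen in that group, FcGRT and FcGR2B should have risen along with FcGR3A, and they haven't. Nor is there any rise in the low-inflammation group, whose pH lies halfway between. For the same reasons, I wouldn't expect tissue quality to be hiding a large change in the other two genes. Differences this small are not a persuasive explanation for the pattern.

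So I would take the result as it stands. You can say that midbrain FcGR3A mRNA is roughly doubled in the high-inflammation schizophrenia subgroup, with no detectable increase in the low-inflammation cases and little difference in FcGRT or FcGR2B. Give the fold changes with confidence intervals, and describe the association as belonging to that subgroup. Because FcGR3A encodes an activating IgG receptor and FcGR2B an inhibitory one, it is also fair to suggest that, at the transcript level, the balance has shifted towards activating receptors in these cases.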